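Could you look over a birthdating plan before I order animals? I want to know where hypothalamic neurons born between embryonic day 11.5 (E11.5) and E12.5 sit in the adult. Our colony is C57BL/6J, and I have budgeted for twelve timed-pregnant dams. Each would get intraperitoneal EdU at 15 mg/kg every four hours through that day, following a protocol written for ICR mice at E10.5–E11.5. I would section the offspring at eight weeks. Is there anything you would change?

You are moving a four-hour schedule one day later while needing the pups to grow up. In ICR mice, that schedule at E10.5–E11.5 lets somewhat more than half reach adulthood. Frequent injections at E11.5–E12.5, probably at the same spacing, leave almost all stillborn or abandoned. You might see no sign of trouble until delivery, about a week after dosing.

For ICR dams on your day, the schedule to use is four injections of 15 mg/kg, six hours apart, which yields adults. C57BL/6J mice may tolerate it differently, so treat it as a starting point and check it before committing all twelve dams.

Mate a few females at the same time, counting noon on the day of the plug as E0.5. Randomly assign them to those four injections or to no injections. Let them deliver and nurse, then compare pups weaned per pregnant dam, including dams that wean none. Adjust the schedule if the injected group falls short of what you need, and order the main cohort once you have those weaning counts.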